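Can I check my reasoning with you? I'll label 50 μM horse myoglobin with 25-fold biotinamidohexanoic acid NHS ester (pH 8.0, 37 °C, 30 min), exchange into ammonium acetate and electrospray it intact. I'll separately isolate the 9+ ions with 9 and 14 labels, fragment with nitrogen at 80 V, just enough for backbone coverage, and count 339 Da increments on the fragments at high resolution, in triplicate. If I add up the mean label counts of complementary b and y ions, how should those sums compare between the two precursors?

The NHS ester acylates lysines and the N-terminus, giving horse myoglobin 20 possible sites, each adding 339 Da through an amide bond. An isolated precursor is a mixture of positional isomers, but every molecule in it has the same total number of labels. When the backbone breaks once, each label ends up on either the b piece or its complementary y piece, so their mean counts must add to that total.

That relies on the labels staying intact, so could 80 V strip them? Their amide bonds can break, but they are broadly as robust as backbone amides, unlike a fragile sulfate or glycosidic attachment. There are also 152 backbone bonds competing with only 18 or 28 linker amides. To undercount a b or y ion, you would need both a backbone cleavage and a label cleavage in that piece. With the energy only just sufficient for coverage, those should be a minority, and would usually cost one label. That could shave a little off the means, but nowhere near enough to obscure a difference of five.

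So I'd expect sums close to 9 and 14, a difference of about five and a ratio of about 1.56, wherever you have a well-measured complementary pair. As the cleavage site moves toward the C-terminus, the b count will rise and the y count will fall, while each precursor's sum stays essentially flat.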